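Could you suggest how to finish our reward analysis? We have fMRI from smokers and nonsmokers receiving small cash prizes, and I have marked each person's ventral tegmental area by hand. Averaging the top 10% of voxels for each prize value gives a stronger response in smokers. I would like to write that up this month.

Most people would run a t-test, trusting measurement bias to cancel. But in a tiny nucleus, the outline can shift one group more than the other. Redraw yours blind to smoking status and add a common template. Within both, try per-prize selection and one fixed set chosen by an omnibus F-test. Keeping selection constant, compare each person's hand-minus-template amplitude between groups. If the smokers' advantage changes direction or substantially changes size across outlines, call it method-dependent. The supporting evidence is sparse and auditory, so let your own comparison decide.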